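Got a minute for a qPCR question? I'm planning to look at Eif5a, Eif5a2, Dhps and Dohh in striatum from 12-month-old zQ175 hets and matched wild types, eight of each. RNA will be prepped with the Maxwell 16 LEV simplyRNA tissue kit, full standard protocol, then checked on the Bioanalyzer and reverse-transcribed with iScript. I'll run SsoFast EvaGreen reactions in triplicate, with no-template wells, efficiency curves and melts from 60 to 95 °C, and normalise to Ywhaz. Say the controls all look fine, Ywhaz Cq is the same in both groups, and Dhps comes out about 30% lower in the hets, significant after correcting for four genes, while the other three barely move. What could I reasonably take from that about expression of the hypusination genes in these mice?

My first question is whether genomic DNA could be contributing, since no-template wells wouldn't detect it and melts might not. The simplyRNA tissue protocol includes DNase, though, and relies on a modest, well-homogenised sample that doesn't overload the chemistry. Mouse striatum fits that well, being small, soft and not unusually rich in DNA. Equal contamination would shrink a difference, while creating this one would require DNA to supply about 30% of the wild-type signal and almost none in the hets. That is implausible after DNase. A no-RT check is most useful for scarce Eif5a2, where background could hide a change.

I also wonder about tissue composition, because bulk normalisation assumes comparable cell populations. Twelve-month zQ175 hets have marked transcriptional changes but little striatal neuron loss, so losing 30% of a broadly expressed transcript that way is unlikely, especially with Ywhaz and the other three genes steady.

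I would take the result as a real reduction of about 30%, or half a cycle, in striatal Dhps mRNA at this age, with no detectable change in Eif5a, Eif5a2 or Dohh. It suggests reduced hypusination capacity, but showing that would require measuring DHPS protein and hypusinated relative to total eIF5A.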